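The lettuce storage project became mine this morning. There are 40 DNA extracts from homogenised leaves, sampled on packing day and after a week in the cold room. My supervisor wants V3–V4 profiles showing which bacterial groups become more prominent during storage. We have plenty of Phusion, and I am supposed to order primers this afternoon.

Leaf DNA will give me mainly chloroplast amplicons. If an alignment shows a suitable difference in lettuce, I can suppress them by ending the reverse primer on a bacterial base that chloroplast lacks. Phusion would probably proofread that mismatch away, so today's order needs a phosphorothioate bond joining the last two bases, unless I use non-proofreading Taq.

Not every lab sees the same behaviour, so I will sequence a few extracts with each primer version first. Mitochondrial reads should remain, and even with confirmed suppression, leaves may miss the provisional 30–90% bacterial share for grapevine galls.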